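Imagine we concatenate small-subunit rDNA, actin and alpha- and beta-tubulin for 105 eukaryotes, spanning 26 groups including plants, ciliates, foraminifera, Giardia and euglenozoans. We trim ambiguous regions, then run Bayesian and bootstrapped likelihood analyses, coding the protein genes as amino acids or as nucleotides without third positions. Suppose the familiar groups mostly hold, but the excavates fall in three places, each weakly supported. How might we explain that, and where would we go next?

I picture a tubulin gene passing through a possible excavate ancestor. It gathers a few shared substitutions, then spends a billion years or more in separate lineages. Its constrained sites record little, while its free sites are repeatedly overwritten. By the time I sequence it, little of that ancestral state remains, and four genes offer only a few thousand positions.

Could long-branch attraction be responsible? In Giardia, rapid change could create chance resemblances to foraminifera or other fast lineages, and neither amino acid coding nor dropping third positions fully prevents that. It may well influence individual placements. But to blame it for the whole pattern, I would want to see excavates come together once fast taxa or sites are removed. Three weak placements don't show that a true clade is being hidden, and they leave the question open either way.

I would read this as insufficient deep signal, possibly compounded by rate bias, with Excavata neither supported nor rejected. Next I would test a tree constrained to excavate monophyly with an approximately unbiased test, compare single-gene trees, and repeat without the fastest taxa and sites. Resolution will probably require a hundred or more genes, site-heterogeneous models and slower-evolving representatives such as jakobids, Malawimonas and Trimastix.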